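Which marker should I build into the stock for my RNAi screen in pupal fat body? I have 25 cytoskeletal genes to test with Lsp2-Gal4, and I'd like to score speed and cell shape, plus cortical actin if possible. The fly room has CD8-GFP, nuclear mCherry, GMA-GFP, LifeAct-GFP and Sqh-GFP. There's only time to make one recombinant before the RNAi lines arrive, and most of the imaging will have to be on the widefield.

I'd use LifeAct-GFP. It labels F-actin and outlines the cell well enough to give you shape and centroid speed from one channel, with a chance of seeing cortical changes. With Lsp2-Gal4 it seems to leave speed largely unchanged, whereas GMA-GFP can slow these cells even though their actin looks normal, which could obscure modest RNAi effects. Fat body cells are large enough to follow on a widefield, although haze will limit you to scoring obvious actin changes, so plan to confirm hits on a confocal.

CD8-GFP is the best fallback, and the better choice if shape matters most, because its outline doesn't depend on the cytoskeleton you're disrupting. Nuclear mCherry is easiest to track but gives no shape, and I'd save Sqh-GFP for following up myosin hits.

Before recombining, check that your LifeAct is the UAS version and which chromosome it's on. The usual Lsp2-Gal4 is on the third, so a second chromosome insertion needs only a double-balanced stock. If both are on the third, collect females carrying the two, cross them to balancer males, and pick offspring with green fat body as late larvae or pupae. Establish three to five independent lines and keep a healthy one with even expression.

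The first cross also gives you a free pilot. Film those pupae on the widefield alongside Lsp2-Gal4 driving CD8-GFP, and switch to CD8 if LifeAct gives poor outlines or slower cells. Start at around 16 to 18 hours APF with the case removed over the head and thorax, using 10x or 20x and a frame every 90 seconds for two to three hours. Keep the interval and body region the same throughout, as both affect measured speed.

Your LifeAct insertion could still have some effect. To measure it, cross the finished stock and the driver alone to nuclear mCherry, and compare nuclear speeds in about 20 pupae each.

For the screen, cross virgins from your stock to RNAi males, keeping age and temperature constant. Include a background-matched control RNAi and a positive control such as zipper RNAi, and aim for eight to ten pupae per line. Lsp2-Gal4 only comes on in the third instar, so stable proteins may persist and a negative result won't rule a gene out.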